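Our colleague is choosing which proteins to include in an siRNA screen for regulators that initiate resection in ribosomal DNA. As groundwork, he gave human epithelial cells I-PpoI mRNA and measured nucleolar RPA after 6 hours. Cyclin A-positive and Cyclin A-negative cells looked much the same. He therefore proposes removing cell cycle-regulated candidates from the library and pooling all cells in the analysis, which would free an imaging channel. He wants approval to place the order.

The order should wait, because both savings assume that initiation is independent of cell cycle stage, and his pilot cannot establish that. Resection after I-PpoI delivery starts mainly in S/G2. G1 cells begin turning positive near the fourth hour and may resemble the others by the sixth. He could therefore discard the regulators he most wants. Pooling could also make an siRNA that merely enriches G1 cells look like an initiation hit.

He should first sample at 0, 1, 2, 4 and 6 hours, retaining Cyclin A and checking by γH2AX that both populations are cut comparably early on. With a cutoff from inactive nuclease, he should score internal and peripheral nucleolar RPA, then calculate the positive proportion of damaged cells in each population. Sensitivity to MRE11 inhibition would support reading this as resection.

If S/G2 leads at 1 to 2 hours, he should keep the candidates and the channel and screen in that window. Delayed G1 resection is a separate question, and its suggested cause, persistent breaks from recutting, remains untested.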